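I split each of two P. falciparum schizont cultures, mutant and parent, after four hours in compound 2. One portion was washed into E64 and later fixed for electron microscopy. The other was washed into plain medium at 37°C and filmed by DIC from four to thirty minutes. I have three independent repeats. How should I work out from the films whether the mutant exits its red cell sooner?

Score each filmed cell's rupture time from washout, and compare the lines within each repeat. Keep cells already ruptured in the first frame as at or before four minutes, and report the fraction that never ruptures.

Timing becomes suspect when filmed cells sit in E64, which can roughly double the time to vacuole rupture and poration and may obscure differences between lines. Findings vary between labs, so check with and without it if you ever film that way. Your E64 went only into the fixed portions, so your films need no adjustment.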